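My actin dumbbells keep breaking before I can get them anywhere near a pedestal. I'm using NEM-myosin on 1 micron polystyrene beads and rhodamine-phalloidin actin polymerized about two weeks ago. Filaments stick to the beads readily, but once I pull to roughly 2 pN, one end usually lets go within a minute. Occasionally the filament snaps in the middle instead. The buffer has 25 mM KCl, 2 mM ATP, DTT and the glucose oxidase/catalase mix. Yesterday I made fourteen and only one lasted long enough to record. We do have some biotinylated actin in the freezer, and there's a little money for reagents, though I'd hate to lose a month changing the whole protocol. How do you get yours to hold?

I'd switch to your biotinylated actin with neutravidin beads, which should take days rather than a month. Release at one end points to the NEM-myosin link, probably because incompletely modified heads let go in 2 mM ATP. If a few dumbbells hold much better without ATP, that supports it.

1. Prepare fresh filaments with about 10 to 25% biotinylated actin, stabilized with equimolar rhodamine-phalloidin. If the frozen stock is monomeric, clarify it by ultracentrifugation before polymerizing. Use cut tips to keep filaments long.
2. Buy 1 micron neutravidin or streptavidin beads. Wash them three times in buffer with 1 mg/mL BSA, since free protein will occupy the biotin on your actin, and sonicate briefly to separate clumps.
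3. Block the chamber with BSA, then load roughly 1 nM actin and sparse beads. Don't premix them at high concentration, because they will aggregate. Your assay buffer can stay the same.
4. Allow several seconds of contact with each bead, then tension slowly. Test at 2 pN for a minute before going to about 4 pN. Good links should last tens of minutes.

The occasional mid-filament break is more likely photodamage or aging actin. Dim the fluorescence excitation and shutter it once the dumbbell is made. Add fresh scavenger to each chamber, check that glucose is included, and seal the ends. Replace chambers after about an hour, because glucose oxidase acidifies the buffer.

If filaments won't stick to the new beads, mix a little of each and look for fluorescent coating. Bare beads suggest poor biotinylation or leftover free neutravidin, so wash again before buying new actin.

To keep recording while the beads arrive, make fresh NEM-myosin and coat beads that day. Dropping to 1 to 10 micromolar ATP may also help if you only need step sizes, but it lengthens attachments and won't substitute for kinetics at saturating ATP.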